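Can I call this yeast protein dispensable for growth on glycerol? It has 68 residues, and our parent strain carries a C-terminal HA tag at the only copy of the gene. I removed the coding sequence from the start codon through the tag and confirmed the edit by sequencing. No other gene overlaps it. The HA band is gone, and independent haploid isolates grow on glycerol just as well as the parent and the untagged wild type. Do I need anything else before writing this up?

Best answer: Most people would compare the growth curves and call the protein dispensable, and here that is right. I would hesitate over an early stop codon, which can leave an active peptide that the blot misses. Tagging that peptide can inactivate it, so you would have to compare the untagged allele with one that makes nothing. You removed the entire coding sequence, however, so your strain already makes nothing. Go ahead and report that the protein is dispensable for growth on glycerol under the conditions you tested.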